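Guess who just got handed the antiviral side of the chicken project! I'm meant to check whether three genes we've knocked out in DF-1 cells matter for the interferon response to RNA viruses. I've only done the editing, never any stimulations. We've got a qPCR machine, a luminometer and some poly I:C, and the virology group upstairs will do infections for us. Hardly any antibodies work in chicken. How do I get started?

Start with poly I:C and qPCR, which need no antibodies, and get the assay working in control cells first.

1. Order chicken primers for IFNβ, Mx1 and OASL, plus two reference genes. DNase-treat the RNA and include no-RT controls, because IFNβ has no introns.

2. Seed 24-well plates to reach 70 to 80% confluence. Transfect poly I:C at 0.01, 0.1 and 1 µg/ml, include reagent-only wells, and harvest at 4, 8 and 16 hours.

3. Compare the knockouts at a submaximal dose in three independent experiments, ideally with two clones per gene and control-edited cells.

4. Ask upstairs for a good inducer, such as Newcastle disease virus or NS1-deficient influenza. Start at an MOI of 1 for 8 and 16 hours, measuring viral RNA too, and have samples returned in their validated inactivating lysis buffer.

5. For any hit, treat with recombinant chicken IFNα to separate defective production from defective signalling, then rescue by re-expressing the gene.

Chickens lack RIG-I and use IRF7 in place of IRF3, so an MDA5 or MAVS knockout makes a good positive control for a lost response. The luminometer becomes useful for screening many conditions, using a chicken IFNβ or Mx promoter reporter with Renilla normalisation.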